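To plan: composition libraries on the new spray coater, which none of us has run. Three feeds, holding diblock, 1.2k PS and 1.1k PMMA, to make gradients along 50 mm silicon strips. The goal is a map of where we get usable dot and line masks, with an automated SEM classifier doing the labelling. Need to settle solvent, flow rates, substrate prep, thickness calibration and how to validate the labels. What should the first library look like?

Make the first library a single gradient you can check by spin coating: neat diblock to 50% homopolymer, with PS and PMMA matching the block ratio, at constant thickness. Spray three strips, one reversed to separate composition from position effects, and spin controls at 0, 25 and 50%.

Start with all feeds at 0.5 to 1 wt% in filtered PGMEA. Hold total flow constant, trying about 10 µL/min for electrospray or 100 for an ultrasonic head, within the maker's range. Set thickness by stage speed and passes, aiming for 30 to 40 nm. Warm the stage if films puddle, and move the nozzle closer if they land powdery. Before making gradients, spray each feed alone and map thickness by ellipsometry. Then switch feeds abruptly midstrip to measure the lag and blur, which set your useful sampling interval.

Plasma-clean the silicon, graft a random copolymer brush neutral for your diblock, and rinse off the excess. A roughly 70% styrene brush that stands neat cylinders up can lay them flat in heavily diluted blends while standing lamellae up, probably because the short chains gather at the substrate. Films as thin as yours may differ, so repeat on a second brush before writing off any region. Short homopolymers can also evaporate, so start around 190 to 200 °C for five minutes under nitrogen and remeasure thickness. Appreciable loss means your composition axis is wrong and the bake needs to be gentler.

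Image three fields every 2 mm at fixed settings, skipping the ends. Have two people independently label about 200 images as dots, lines, mixed, featureless or damaged. Test the classifier on whole strips withheld from training, and review errors by class.

Dots and lines seen from above may not span the film, particularly in heavily diluted blends, where lines can be flat cylinders and dots can be spheres. Before calling a region usable, remove the PMMA, etch briefly into the silicon and inspect cross sections at a few compositions.

Once sprayed and spun samples agree, sweep the PS to PMMA ratio at 20, 40 and 60% total homopolymer to locate the dot and line boundaries. If gradients prove unreliable, spray discrete patches instead.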